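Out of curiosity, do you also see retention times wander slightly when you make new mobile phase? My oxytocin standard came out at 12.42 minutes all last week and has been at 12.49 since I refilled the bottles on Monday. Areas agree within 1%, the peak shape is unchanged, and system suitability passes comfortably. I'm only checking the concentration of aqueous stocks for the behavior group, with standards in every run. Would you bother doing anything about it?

No, I wouldn't do anything about it. A shift of 0.07 minutes is about four seconds, or 0.6% of the retention time, and that is ordinary for a new batch of mobile phase. Your areas agree, the peak shape is unchanged and suitability passes. With standards in every run, the concentrations you give the behavior group are unaffected.

Peptides respond more steeply to organic content than most small molecules, so a tiny difference in measuring the acetonitrile is enough to do this. A slightly different amount of TFA, or a small pH difference if you use a buffer, can do the same. A single step when you refill, followed by a steady value, is just what you'd expect.

I'd note the new batch in the log and carry on. It would only be worth another look if retention kept moving within a run, the stocks stopped matching that day's standard, or the peak shape or areas changed.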